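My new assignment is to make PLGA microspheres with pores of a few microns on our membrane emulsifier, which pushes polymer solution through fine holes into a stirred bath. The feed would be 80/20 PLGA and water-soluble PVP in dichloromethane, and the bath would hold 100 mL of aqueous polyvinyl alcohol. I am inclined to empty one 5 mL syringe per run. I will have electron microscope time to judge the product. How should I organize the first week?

The syringe size would be setting my oil-to-water ratio at 5%, and I shouldn't let it. When this blend is emulsified with a homogenizer in 30 mL baths, micron-scale pores appear at 2–2.5% v/v. They are submicron at 1%, and from 3% there is little or no visible porosity. I can't assume that gradual feeding through a membrane gives the same limits, but if it does, a full syringe would give me uniform spheres without the pores I need.

My first run will therefore deliver 2 mL. Three more will deliver 1, 2.5 and 3 mL, with the stock, membrane, feed rate, stirring and vessel unchanged. After hardening, drying and washing out the PVP, I will measure pores by scanning electron microscopy on both intact and split spheres, so that a skin can't mislead me.

A maximum inside the series gets one repeat and becomes my standard volume. A maximum at either end means adding runs beyond it. If the images are indistinguishable, I will settle on 2 mL and try a higher PVP fraction next.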